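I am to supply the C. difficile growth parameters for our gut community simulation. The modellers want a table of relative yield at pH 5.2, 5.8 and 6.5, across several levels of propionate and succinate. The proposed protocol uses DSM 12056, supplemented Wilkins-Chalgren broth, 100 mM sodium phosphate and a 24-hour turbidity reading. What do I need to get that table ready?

The simulation will treat my numbers as responses to pH and acid, so I need to keep phosphate's effects out of them. At 5.8, this much phosphate looks innocent alone, but it makes harmless succinate strongly inhibitory and leaves hardly any growth with propionate. At 5.2 and 6.5, it costs half the turbidity or more by itself. One buffer-only check can't validate this table.

At each pH, then, I'll cross acid and no acid with 0, 10, 50 and 100 mM phosphate, taking ratios within each phosphate level. I'll watch the acid-free yields too, and log pH at both ends so that drift doesn't fool me. I also want tubes with NaCl substituted at the buffer's ionic strength, with and without acid.

Where phosphate distorts things, I'll try the least that holds pH to about 0.2–0.3 units. I can't count on 10–50 mM managing that. If a shift lingers, I'll lower total salt when matched NaCl shares it, and swap buffers when it doesn't. Only values from conditions that pass will go to the modellers.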